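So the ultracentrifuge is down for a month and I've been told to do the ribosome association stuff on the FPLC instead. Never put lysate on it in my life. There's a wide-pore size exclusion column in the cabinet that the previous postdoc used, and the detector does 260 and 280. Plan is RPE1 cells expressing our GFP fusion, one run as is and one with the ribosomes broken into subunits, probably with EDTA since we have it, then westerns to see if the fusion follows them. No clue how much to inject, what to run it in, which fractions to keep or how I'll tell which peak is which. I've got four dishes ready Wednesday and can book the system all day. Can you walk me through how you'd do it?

This should work, though subunits may overlap. Check the column's pressure limit and range: Superose 6 puts ribosomes near the void, while 1000 to 2000 Å pores resolve them better.

1. Equilibrate cold with two column volumes of filtered 20 mM HEPES pH 7.4, 100 mM KCl and 5 mM MgCl2.
2. Lyse all four dishes in 0.5 mL buffer with 0.5% CHAPS, 100 µg/mL cycloheximide and RNase and protease inhibitors. Spin at 17,000 g for 10 minutes and filter.
3. Save input, split, and add 25 mM EDTA to half.
4. Inject untreated first, about 1% of column volume, at 0.3 mL/min. Keep 0.3 to 0.5 mL fractions throughout, including late ones.
5. Re-equilibrate with 5 mM EDTA replacing magnesium, then run the treated half.

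Ribosomes elute early, largest first, with 260/280 near 2. Identify peaks in each run by extracting 18S and 28S rRNA, because EDTA can release ribosomal proteins, notably RPS10 and some RPLP0. Blot GFP, RPS6 and RPLP0, trusting markers only where they follow their rRNA. An associated fusion should shift later with EDTA, whereas aggregates usually stay put. Eluting after both subunits doesn't exclude binding, since it too may be stripped off.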